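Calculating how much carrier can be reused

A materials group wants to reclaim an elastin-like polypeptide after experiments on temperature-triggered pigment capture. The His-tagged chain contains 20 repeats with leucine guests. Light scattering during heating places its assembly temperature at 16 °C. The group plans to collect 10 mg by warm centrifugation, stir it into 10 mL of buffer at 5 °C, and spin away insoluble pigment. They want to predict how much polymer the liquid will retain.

Start with what the centrifuge separates. If the polymer mass is M and a fraction f remains in particles large enough to sediment, the supernatant holds at most M × (1 − f). Cold stirring works only if it brings f near zero.

A heating scan cannot establish that, because it measures only assembly. Define hysteresis as H = T(assembly) − T(disassembly). Dissolution then requires:

T(buffer) < T(assembly) − H.

Long leucine ELPs generally meet this condition in cold buffer. For short ones, H can reach roughly 15–20 °C, which here puts disassembly between 1 and −4 °C. At 5 °C, f may therefore stay large.

Since further cooling is impractical, the group must limit aggregate formation and break up what forms. Steps 2 and 4 matter most.

1. Minimize cycles. When making fresh carrier, metal-affinity purification after lysis in 8 M urea can reduce them to one.
2. Warm only until aggregation occurs, centrifuge without delay, and ice the pellet. Time at room temperature counts as heating.
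3. Choose an ice-cold buffer volume V > M ÷ (0.4 mg/mL), here over 25 mL, and stay that dilute throughout where practical. Dilution by itself may leave existing precipitate intact.
4. Before the cold spin, bath sonicate on ice, starting with 30 minutes and renewing the ice.
5. Verify dissolution. In clean, unspun samples, light scattering in a prechilled cuvette at 5 °C should show sizes under about 10 nm. Pigment also scatters, so here estimate f from a gel of a trial spin's pellet and supernatant.
6. If f remains substantial, add cold buffer and repeat the sonication.
7. Sonicate concentrated carrier again after frozen storage.

These values are provisional: laboratories disagree, and some apparent hysteresis may be slow dissolution. Measure recovery on a small portion first, especially above 1 mg/mL.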